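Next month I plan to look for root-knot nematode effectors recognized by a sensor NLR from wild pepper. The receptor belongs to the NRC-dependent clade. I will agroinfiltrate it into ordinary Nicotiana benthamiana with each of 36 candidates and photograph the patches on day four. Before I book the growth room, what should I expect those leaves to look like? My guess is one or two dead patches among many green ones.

That guess holds only if the sensor is quiet by itself. Rpi-amr5 and Rpc2 from Solanum americanum activate the NRC helpers of N. benthamiana and kill without any effector. If my pepper receptor does likewise, all 36 patches will die, and changing the promoter may not rescue them.

So I need a pilot: sensor alone beside empty vector, at several Agrobacterium densities, in wild-type and nrc2/3/4 knockout leaves. If it is quiet and functional in wild type, my plan stands. If death fades on dilution, a lower dose may do, provided effector responses survive. If both genotypes die, replacing those three helpers won't cure it.

Death confined to wild type would implicate the resident helpers. Then I would screen in the knockout, trying the pepper's NRC2 first. Donor helpers can also cause background, so it must stay quiet with my sensor and support a known sensor and effector pair. Even then it might not work with mine, which makes green patches inconclusive.

I'll order knockout seed and run the pilot before preparing the candidates.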